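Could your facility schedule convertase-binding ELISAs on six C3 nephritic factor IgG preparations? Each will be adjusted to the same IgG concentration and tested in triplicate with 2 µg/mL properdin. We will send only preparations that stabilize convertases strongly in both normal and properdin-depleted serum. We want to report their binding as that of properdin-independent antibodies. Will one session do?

Unequal antibody loading would be the usual concern, but you are matching IgG concentrations. A single properdin dose beside the word "independent" also catches our eye, since a positive score can conceal substantial suppression. Antibodies inhibited by properdin, probably through competition, often remain positive at 2 µg/mL and so get mislabelled.

That error arises only when the binding score supplies the label. Yours comes from strong stabilization with and without properdin, which is the defining test, whereas inhibited antibodies stabilize weakly at best in normal serum. We can therefore book one session with our standard controls and no additional concentrations. Average the triplicates, state the properdin concentration, and report the values under the subtype already established by function.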